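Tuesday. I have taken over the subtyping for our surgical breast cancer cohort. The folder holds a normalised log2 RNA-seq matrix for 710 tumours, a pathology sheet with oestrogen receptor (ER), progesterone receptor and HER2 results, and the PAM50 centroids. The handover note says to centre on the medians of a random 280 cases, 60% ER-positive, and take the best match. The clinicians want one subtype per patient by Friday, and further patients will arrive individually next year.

What would happen if I followed the note twice? I would get two slightly different sets of medians. That sounds harmless with 280 cases, but lots of tumours sit almost midway between centroids. At roughly 5% disagreement, a few dozen patients could have a subtype decided by my seed. I need a reference that barely depends on the draw.

First I will check the pathology sheet for a representative receptor mix and confirm that everything was normalised alike. If a major subtype is missing, I should not build a reference from this cohort.

Then I will follow the note once, keeping the 60% proportion because composition also shifts calls. The highest Spearman correlation gives me a working label for each of the 710.

The important part comes next. Within each working subtype, I will average every gene's log2 expression over all its members in the full cohort. For each gene, I then sum the K subtype means and divide by K. Simply pooling the patients would let the common luminal cases set the baseline. A few borderline labels should hardly move these group means, unless a group is tiny, so Normal-like stays out of the average if it is sparse or vanishes in some runs.

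I will subtract that vector from the original matrix, taking care not to use the already centred copy, and call subtypes afresh.

To check it, I will run both passes under ten seeds and compare all 45 pairs of runs. I expect about 1% disagreement, but I need to see it in our data. Patients who still switch, or whose top two correlations nearly coincide, get a flag.

Finally, I will store the vector for next year's patients, who must go through identical quantification and normalisation. On Friday I can describe how reproducible the calls are. I will not promise better prognostic value, because the evidence for that is limited and retrospective.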